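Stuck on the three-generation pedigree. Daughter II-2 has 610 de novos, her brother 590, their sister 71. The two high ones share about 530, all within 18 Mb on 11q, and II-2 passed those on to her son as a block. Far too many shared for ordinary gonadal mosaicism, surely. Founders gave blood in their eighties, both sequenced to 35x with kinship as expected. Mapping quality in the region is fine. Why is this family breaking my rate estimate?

The shared 530 are almost certainly inherited variants that are missing from one founder's blood. A large clone with loss of heterozygosity on 11q, a recognised event in elderly blood, would hide one haplotype. The two high siblings inherited it, their sister got the other, and II-2 passed it on normally. Subtracting them leaves about 80, 60 and 71, all ordinary counts.

Plot depth and B-allele frequency across chromosome 11 in both founders, using their raw allele counts at common SNPs.

- Allelic imbalance with reduced depth means an acquired deletion, which fits best if the segment is interstitial.
- Imbalance with normal depth means copy-neutral loss of heterozygosity, which usually extends to the telomere.

Then pile up reads at the 530 sites. A trickle of alternate reads in one founder would reveal residual normal cells. If it remains unclear, genotype a few sites in non-blood DNA, such as nails or archived normal tissue, avoiding saliva because it contains leukocytes.

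For the rate, mask the whole segment in all three siblings and remove it from the callable denominator too. Screen your other older founders with MoChA, since clones can affect smaller regions less conspicuously. An 11q deletion can accompany chronic lymphocytic leukaemia, so refer a confirmed finding through your incidental findings process.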